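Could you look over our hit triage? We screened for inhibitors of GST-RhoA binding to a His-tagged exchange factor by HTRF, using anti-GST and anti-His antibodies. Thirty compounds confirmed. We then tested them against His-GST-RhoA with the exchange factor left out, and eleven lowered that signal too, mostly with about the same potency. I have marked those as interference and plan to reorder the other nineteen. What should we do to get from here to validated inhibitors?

Reorder the eleven as well. Your counter-screen contains RhoA, so it may respond to real RhoA binders. GST dimerises, some signal may pass between fusion molecules, and a ligand could alter their association. This mechanism is unproven, but tag distances within a monomer cannot exclude it.

1. Prepare His-tagged GST without RhoA. This is the control that decides what you discard. Titrate His-GST-RhoA to match the primary signal, then use His-GST at that same concentration, with identical antibodies and buffer, to keep dimerisation comparable.

2. Run dose responses for all thirty compounds in the primary assay and both controls. Calculate R = 10,000 × emission at 665 nm / emission at 620 nm, then percent inhibition = 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground). Inspect the 620 nm channel for quenching or fluorescence.

3. Reject compounds that inhibit His-GST at concentrations comparable to the primary assay. Keep those flat in both controls, with their binding site unassigned. Keep those that inhibit His-GST-RhoA but spare His-GST as candidate RhoA binders. The similar potencies you saw do not count against them, since one binding event could lower both signals.

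4. Measure binding to RhoA without GST by thermophoresis or SPR. Include compounds that were flat in both controls for comparison.

5. Check disruption of the native complex by co-immunoprecipitation, normalised to recovered bait, and then measure RhoA activation in cells.

The evidence for this control pattern is thin, and nobody can tell you in advance how many of your eleven will hold up. Aggregation or denaturation of RhoA could look the same, so watch compound solubility and protein quality. Take affinities from the binding experiment, as they may be considerably weaker than the counter-screen EC50s suggest. Until the His-GST results arrive, label all eleven as provisionally retained.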